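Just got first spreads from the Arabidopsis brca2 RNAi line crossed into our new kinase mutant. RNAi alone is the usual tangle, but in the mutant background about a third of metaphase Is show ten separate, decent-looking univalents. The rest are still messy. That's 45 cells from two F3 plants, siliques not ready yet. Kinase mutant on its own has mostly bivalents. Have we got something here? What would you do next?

Possibly, but broken chromosomes can pass for intact univalents, probably because sister cohesion holds the pieces together. If yours really are intact, breaks are either not made or are repaired without crossovers. With only two plants, I would also suspect weakened RNAi, since partial BRCA2 loss might allow sister repair while still preventing crossovers. I would go in this order:

1. Fix more buds and count fragments and bridges at anaphase II to early telophase II, once sisters have separated, alongside both single lines and wild type. Even anaphase I can hide breaks. If nearly all these cells are fragmented, you have a milder phenotype with repair still defective.
2. Confirm the kinase genotype and RNAi construct in both plants, and measure BRCA2 transcript in young buds against RNAi alone. Transgene dosage can vary, and T-DNA alleles can silence other transgenes.
3. Compare RNAi plants with and without the kinase mutation from one segregating family, scoring about 50 cells blind from each of five plants per genotype. Tally stages separately, including at least 50 anaphase II to early telophase II cells per genotype. Suppression should follow the kinase genotype.
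4. Stain early prophase for RAD51, DMC1 and γH2AX. Returning RAD51 foci suggest weaker knockdown or a BRCA2 bypass, while reduced γH2AX suggests fewer breaks. The kinase mutant's bivalents exclude complete loss of breaks, but not a reduction.
5. Start crosses now to a second kinase allele and to brca2a brca2b mutants, maintained with one locus heterozygous. Suppression without RNAi would be the convincing result.

Don't wait for the siliques or be discouraged if they are short. Ten univalents segregate randomly, so even full repair without crossovers should only raise seed set to the low level of dmc1. Count seeds against that and RNAi alone.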